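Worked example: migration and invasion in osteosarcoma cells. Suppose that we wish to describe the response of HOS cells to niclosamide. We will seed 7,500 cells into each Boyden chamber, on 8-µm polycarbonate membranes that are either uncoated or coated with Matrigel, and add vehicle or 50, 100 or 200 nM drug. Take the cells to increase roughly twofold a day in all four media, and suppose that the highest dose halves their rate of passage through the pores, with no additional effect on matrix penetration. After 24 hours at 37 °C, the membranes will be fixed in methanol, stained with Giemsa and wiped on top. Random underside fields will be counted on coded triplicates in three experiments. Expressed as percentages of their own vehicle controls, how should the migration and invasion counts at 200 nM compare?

The underside count depends on how many cells are available, how quickly they cross, and any growth after crossing. Matrigel adds a barrier that lowers the absolute count, but expressing each result against its own vehicle control removes that shared effect.

Niclosamide uncouples mitochondria, so cell death or slower growth deserves consideration as a cause of lower counts. To produce a halving by itself, it would have to do something comparable to abolishing the entire day's doubling. Here the cells increase roughly twofold in all four media, so each chamber goes from 7,500 to about 15,000 cells regardless of dose. Growth therefore cancels from the ratios, and toxicity does not explain the reduction.

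A second question is whether counts remain proportional to the passage rate. If most control cells crossed the uncoated membrane early, the upper pool would run low and treated cells could catch up. In a simple first-order model, 20% crossing in controls gives a treated count of about 53% of control, while 50% crossing gives about 59%. A large distortion would require the upper surface to be nearly emptied, which nothing here suggests. Likewise, if time spent in the matrix dominated the invasion assay, slower pore passage could have a somewhat smaller effect there. However, cells that clear the matrix must still cross the same pores, and with only a modest fraction through by 24 hours, their arrival should remain roughly proportional to that rate.

At 200 nM, migration and invasion should both be roughly 50% of their respective vehicle controls, although fewer cells will probably cross the coated membranes in absolute terms. The invasion percentage divided by the migration percentage should be near one. The fall in invasion would reflect the same impairment of movement, without indicating a separate effect on matrix penetration.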